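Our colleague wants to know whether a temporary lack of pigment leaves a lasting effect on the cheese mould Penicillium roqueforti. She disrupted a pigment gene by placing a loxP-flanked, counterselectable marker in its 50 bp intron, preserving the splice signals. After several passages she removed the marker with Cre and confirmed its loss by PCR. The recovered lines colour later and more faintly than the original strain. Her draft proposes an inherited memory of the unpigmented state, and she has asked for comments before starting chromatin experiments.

The memory claim needs the recovered gene to work like the original, and marker loss does not establish that. Her intron still contains a 34 bp loxP and any adjoining cloning sequence. A scar of that size in a short fungal intron can itself delay and weaken colour, even with the splice signals preserved. Disturbed splicing is a plausible but untested mechanism. The chromatin work should wait until she has rebuilt the switch as follows.

1. She should move the cassette to about 7 bp upstream of a well-supported start codon, with no deletion. This is the decisive change, because the cassette can still silence the gene while the scar may cost almost nothing.
2. She should write out the excised sequence, using directly repeated loxP sites, minimal cloning remnants and an orientation that creates no extra start codon.
3. After purifying a correctly targeted, unpigmented transformant, she should treat protoplasts with Cre and counterselect. For a thymidine kinase marker, she can begin with about 60 µg/L fluorodeoxyuridine and adjust it, keeping a control without Cre.
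4. She should genotype with two outer primers and one cassette primer. A clean line gives only the wild-type length plus the scar. A native-sized product points to wild-type nuclei, and a cassette product beside the excised one suggests mixed nuclei.
5. She should grow several clean lines, wild type and the disrupted parent from equal inocula, and fix the scoring day and threshold after comparing onset and intensity.

Reports from different labs disagree, and evidence for the upstream site is slight, so step 5 must show that it suits this gene. She can then compare lines excised promptly with lines excised after many passages, matching their total time in culture. Both carry the same scar, so a reproducible difference would be worth pursuing. Her present pale lines cannot distinguish memory from a damaged allele.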